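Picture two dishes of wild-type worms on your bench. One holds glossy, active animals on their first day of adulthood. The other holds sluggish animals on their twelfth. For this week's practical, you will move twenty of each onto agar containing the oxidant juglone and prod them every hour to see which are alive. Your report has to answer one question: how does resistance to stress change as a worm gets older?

Most of you would bet on the glossy ones, and you might lose. On acute juglone, first-day adults can be the most fragile of all. Resistance can jump by about day 3 and then slide, while still remaining higher on day 12 than where it began. Join only the endpoints and that whole slide disappears.

You therefore need five dishes, for days 1, 3, 5, 8 and 12, challenged together on one fresh batch of agar and replicated three times. Find the top of the curve and measure aging from there.

Why might the youngest do badly? Perhaps they swallow more juglone, although that has not been tested. Perhaps their protection is still building. In strong peroxide, resistance can grow until roughly day 10, and the rise occurs even in worms that feed poorly.

To see how general your answer is, rank the same ages on paraquat and under heat, which does not have to be eaten. Results differ from lab to lab, so treat day 3 as a guess for your own pilot to check.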